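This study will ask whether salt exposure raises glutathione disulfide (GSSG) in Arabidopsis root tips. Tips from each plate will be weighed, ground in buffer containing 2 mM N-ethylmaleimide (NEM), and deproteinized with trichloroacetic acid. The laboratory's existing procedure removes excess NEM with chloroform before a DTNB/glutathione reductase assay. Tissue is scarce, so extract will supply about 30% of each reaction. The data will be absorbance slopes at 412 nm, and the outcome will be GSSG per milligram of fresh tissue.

We will replace chloroform with 1-octanol. With this much extract, chloroform is expected to cut the enzyme rate by more than half, and dichloromethane by about half, probably through dissolved solvent. Calibration can correct that bias but cannot recover sensitivity. Octanol should preserve about 95% of the rate.

Each supernatant will receive three extractions with five volumes of octanol. Each will consist of two minutes of shaking, 30 seconds at 10,000 × g and removal of the upper phase. Extracts will be neutralized without evaporation and assayed at one temperature. Standards and blanks will be handled identically.

Concentration will be calculated as (sample slope − blank slope)/calibration slope, then converted to amount per milligram using the extract volume, dilution and tissue mass. Treatments will be compared with plates as replicates.

Performance in blood does not establish performance in roots, so we will first verify precision and spike recovery. We will also compare processed and plain standards. A large shortfall will prompt tests of acid alone, acid with solvent, and both with NEM.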